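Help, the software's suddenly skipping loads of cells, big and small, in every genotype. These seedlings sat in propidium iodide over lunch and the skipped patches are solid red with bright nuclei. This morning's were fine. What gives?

Those cells are almost certainly dead or damaged after the long soak. Propidium iodide outlines living cells because their membranes keep it out. Once a membrane fails, the dye floods in and stains the nucleus, leaving the software no dark interior to find.

Start with fresh seedlings and stain a few at a time, using this morning's timing or about 10 micrograms per milliliter for five minutes. Rinse, mount in water and image within 20 to 30 minutes. Leave the rest on their plates until you're ready, and keep your segmentation settings as they are.

If fresh seedlings still show red patches, suspect forceps damage, squashing or drying. Lift them from underneath, support the coverslip with tape or grease, and keep the mount wet.

The flooded cells won't recover with washing, so I'd leave the lunchtime batch out. If it's irreplaceable, measure only intact cells well away from the patches, since dead cells lose turgor and distort their neighbors.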